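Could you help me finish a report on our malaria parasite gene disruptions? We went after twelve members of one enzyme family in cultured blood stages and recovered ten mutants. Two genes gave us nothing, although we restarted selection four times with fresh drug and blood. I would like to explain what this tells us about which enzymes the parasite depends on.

Empty cultures arise either because the parasite needs the gene or because the construct or locus prevents recovery of integrants. Both causes survive every restart. Expect technical failure for very roughly a sixth of dispensable genes, an uncertain rate worth checking with known dispensable targets. That alone could explain your two, and in a redundant family most failures may be technical.

Report both as "Undetermined (no integrants recovered)". Then look for verified knockouts or excise each gene conditionally. Call one essential only if confirmed inactivation stops proliferation while mock-treated controls grow.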